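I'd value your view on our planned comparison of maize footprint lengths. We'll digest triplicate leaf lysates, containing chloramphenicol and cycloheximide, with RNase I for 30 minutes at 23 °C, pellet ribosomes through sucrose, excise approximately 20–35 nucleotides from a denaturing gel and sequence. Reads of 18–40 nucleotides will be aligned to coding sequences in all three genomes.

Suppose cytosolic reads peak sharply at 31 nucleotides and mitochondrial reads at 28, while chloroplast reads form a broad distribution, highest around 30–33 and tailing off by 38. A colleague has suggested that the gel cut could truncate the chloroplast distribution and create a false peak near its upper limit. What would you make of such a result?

What I'm counting here is fragments that survived digestion, the gel cut and library preparation, so the colleague's mechanism deserves a look. A cut can remove long fragments, but it can't pile them up at a shorter length. If the true chloroplast distribution kept rising beyond 35 nucleotides, I'd expect counts to climb towards the boundary and then drop steeply.

Instead, the maximum is at 30–33, with a gradual decline to 38. Those longer reads tell me that the cut was soft, as hand-cut gels are, and the 40-nucleotide analysis limit isn't setting the endpoint. For a soft edge to manufacture the peak, recovery would have to be falling substantially by 32 or 33, several bases inside the intended window. That is possible with a misplaced cut, but it is less likely than simple thinning of the tail above 35. The cut also can't explain the breadth, since narrowing the window would only make the distribution tighter.

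I also wonder whether chloroplast RNA-binding proteins or ragged digestion could supply that breadth. Pelleting ribosomes and counting coding-sequence reads should exclude most protein-protected fragments, which come largely from untranslated regions. The sharp cytosolic and mitochondrial peaks from the same lysates argue against general degradation or failed digestion. Variable protection is also reasonable for bacterial-type ribosomes, and reading-frame periodicity within length classes would support their origin.

I'd accept the result as a real difference under these digestion conditions: cytosolic footprints centre on 31 nucleotides, mitochondrial ones on 28, and chloroplast footprints are more heterogeneous, with a mode around 30–33. I'd note that fragments above about 35 are probably under-represented. A wider cut, perhaps 18–45, is needed only if you want to quantify that tail or look for a separate, longer population.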